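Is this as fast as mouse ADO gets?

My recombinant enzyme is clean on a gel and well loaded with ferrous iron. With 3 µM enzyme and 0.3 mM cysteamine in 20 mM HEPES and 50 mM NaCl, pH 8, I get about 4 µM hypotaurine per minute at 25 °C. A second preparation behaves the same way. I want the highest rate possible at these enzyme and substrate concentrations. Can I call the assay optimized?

Calling it optimized would understate the attainable rate by roughly six- to sevenfold. Your enzyme is behaving normally for aqueous buffer, but it becomes much more efficient in concentrated glycerol. The proposed reason is that cysteamine shifts from binding iron by its thiolate alone to binding by both thiolate and amine.

Aim for 55% by volume, since a small splash achieves little. Each milliliter needs 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES (pH 8) and 50 µL of 1 M NaCl, with enzyme, substrate and water supplying the rest. Allow for glycerol already in your protein. Blend well, equilibrate with air at 25 °C, add ADO and initiate with fresh cysteamine. Continue aerating gently. General crowding will not reproduce the effect, as sucrose, PEG-200 and albumin all lower activity.

The evidence base is small, so run 0, 40 and 55% side by side, each with a no-enzyme control. Quantify hypotaurine against standards in the corresponding mixture, keep the fastest condition, and state its glycerol content with your rate.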